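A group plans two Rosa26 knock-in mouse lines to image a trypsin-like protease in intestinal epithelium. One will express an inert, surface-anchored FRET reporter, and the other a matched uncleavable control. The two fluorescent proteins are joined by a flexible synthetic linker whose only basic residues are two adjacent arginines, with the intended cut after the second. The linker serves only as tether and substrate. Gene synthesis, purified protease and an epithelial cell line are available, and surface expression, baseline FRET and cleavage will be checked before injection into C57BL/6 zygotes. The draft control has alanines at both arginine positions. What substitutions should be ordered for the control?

A trypsin-like protease recognizes its substrate chiefly by placing an arginine or lysine side chain in an acidic pocket and cutting after that residue. With two adjacent arginines, the intended cut follows the second, but the first can also occupy the pocket. Changing only the second would therefore leave a plausible site one residue earlier, and cleavage there would separate the fluorophores just as effectively. Both have to go, and lysine would be no use as a conservative replacement. Two alanines remove both sites, with no other basic residue in the linker to fall back on.

Next I wonder whether that change spoils the match between the lines. It removes two positive charges and could slightly alter the linker's average conformation, so baseline FRET might shift. However, this is a flexible synthetic tether with no folding, binding or targeting role to lose. Glycine or serine would also be reasonable, but I see no clear advantage over alanine at just two positions. Proline or acidic residues would introduce larger changes in shape or charge to suppress recognition that should already be gone.

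The control might still be cut within a fluorescent protein or near the anchor, or by an intestinal enzyme of another specificity. Sites outside the linker are shared with the reporter, so cleavage there is background that a matched control ought to reveal. Elastase-like enzymes can cut after alanine, which is a small residual risk, but they also accept other small residues typical of flexible linkers, so switching to serine would not reliably remove it. Because the reporter is inert, I also have no reason to expect that preventing its cleavage will disturb the epithelium.

Mouse lines are expensive to remake, but the planned tests of surface expression, baseline FRET and cleavage already address the ways these substitutions could plausibly disappoint, and all come before injection. I would order the control as drafted, with alanine replacing each of the two arginines.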